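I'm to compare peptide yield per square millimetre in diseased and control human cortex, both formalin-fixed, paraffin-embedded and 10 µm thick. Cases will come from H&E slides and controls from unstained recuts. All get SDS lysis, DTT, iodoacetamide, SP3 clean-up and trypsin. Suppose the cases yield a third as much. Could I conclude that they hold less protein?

The groups enter the same reactions with different residues, and residues that hinder a reaction make amounts read low. Oxidised glutathione does this after dichloromethane extraction: it falls short against unextracted standards, probably because lingering solvent inhibits the assay enzyme.

My unstained controls are the clean standards here. Reducing and alkylating in H&E lysate can lower yield by up to 80%, probably through eosin, so staining could explain my entire "disease effect".

I'll do SP3 first, which brings stained yield back to about the unstained level. That means binding at 70% acetonitrile, two 70% ethanol washes and one acetonitrile wash. Only after resuspending will I reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide and digest, treating both groups alike.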